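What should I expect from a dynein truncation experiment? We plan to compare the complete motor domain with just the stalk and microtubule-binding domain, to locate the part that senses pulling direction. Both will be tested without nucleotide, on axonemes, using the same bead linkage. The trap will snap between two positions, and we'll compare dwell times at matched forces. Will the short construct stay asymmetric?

It may well look that way, but snapping to a force imposes two things, a load and a very fast rise. Bonds need not respond only to the first. If the rise changes how they come apart, dwell times can show a property that is missing when the same load builds gradually.

Your short construct is a known example. Jumps hasten its forward release, whereas slow ramps break it at around 1.2 pN in either direction. The surge in loading, up to 25,000 pN/s, is the suspected cause. You could end up deciding that the stalk and binding domain suffice for direction sensing, on evidence that holds only for sudden pulls.

Measure both constructs with ramps before assigning that function. Leave the trap still, sweep the stage so that speed times stiffness is 5–6 pN/s, and analyze only attachments beginning at zero load. Your complete motor domain doubles as a positive control, and should give about 1.6 pN forward against 2.7 pN backward. If it does, and the fragment's two rupture distributions coincide, describe any jump asymmetry in the fragment as dependent on the protocol.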